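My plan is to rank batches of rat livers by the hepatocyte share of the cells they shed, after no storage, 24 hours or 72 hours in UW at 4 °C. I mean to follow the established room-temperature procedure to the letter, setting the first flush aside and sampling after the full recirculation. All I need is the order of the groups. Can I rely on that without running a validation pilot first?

I should go ahead: divert 100 ml, then read the share from 400 ml of oxygenated, supplemented Williams Medium E after 3 hours of portal recirculation at 21 °C. My pump needs a 30-minute ramp to 5 mmHg and a ceiling of 25 ml/min. My species, solution and storage times are the ones for which this gives the right order, so a separate pilot isn't essential.

What I mustn't do on a busy day is substitute the first flush, where the 72-hour share drops to about an eighth of the 24-hour share. Nor will I shorten the run or shrink the reservoir, since my confidence belongs to the procedure as a whole.

I'll count intact, nucleated ASGR1-positive cells, excluding any with leukocyte or endothelial markers. The 24-hour values will be widely spread, which rules out verdicts on single grafts. If I later add warm ischemia or different storage times, I'll first compare share, count and AST in both fractions at known injury levels.

For these batches, I'll run it unchanged and report group shares with absolute counts.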